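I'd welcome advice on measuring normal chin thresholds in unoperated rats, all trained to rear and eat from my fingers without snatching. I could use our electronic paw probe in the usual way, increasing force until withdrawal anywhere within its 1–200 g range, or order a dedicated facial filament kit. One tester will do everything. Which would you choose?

Snatching can be mistaken for withdrawal, but your training has removed that problem.

Carrying a paw method to the face does raise the question of whether the stimulus is strong enough. Responses disappear when a test stops below the subject's threshold. Feeding rats' chins average about 16–32 g on filaments, so a 15 g paw series misses many, and has to be extended to 40 g.

That failure requires a low stopping point, and your probe keeps going until the rat responds. Nor is there any surgery, after which a rising threshold on the uninjured side can simulate hypersensitivity.

Use the probe you have. Apply it perpendicular to the skin during steady eating, increase force smoothly, and average repeated readings as usual.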